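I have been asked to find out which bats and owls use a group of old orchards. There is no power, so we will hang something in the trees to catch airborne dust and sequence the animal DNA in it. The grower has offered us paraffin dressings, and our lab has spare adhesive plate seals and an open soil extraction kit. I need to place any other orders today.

Holding dust only helps me if its DNA then extracts and amplifies. I will order dry sterile cotton gauze together with DNeasy Blood & Tissue. Paraffin dressings could cost me about half the taxa, and so could putting cotton through another kit, so the soil kit stays on the shelf. The seals are out too, since they tend to give off-target PCR bands that inhibitor removal does not cure. The evidence is narrow and may not transfer to orchards, so I will first hang equal-sized cotton and paraffin pieces together, assign kits randomly and compare wild taxa per piece.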